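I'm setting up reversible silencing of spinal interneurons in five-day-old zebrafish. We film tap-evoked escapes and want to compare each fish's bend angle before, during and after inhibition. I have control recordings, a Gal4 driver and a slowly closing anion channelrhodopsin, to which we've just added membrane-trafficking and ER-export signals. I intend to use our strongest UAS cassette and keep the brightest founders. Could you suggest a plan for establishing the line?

Keep dim and moderate founders too, and include a weaker cassette. Your added signals should deliver more channel to the surface, so you probably need less expression than before. Excess can disturb behaviour without activating light. In fly larvae, trafficking-enhanced Aion can impair nociception from 20×UAS, while 5×UAS suffices for silencing. That evidence covers one circuit, so the right level in fish must be measured.

1. Raise offspring protected from activating light, film under infrared, and check fluorescence only after testing.

2. Compare their escapes with driver-only and effector-only siblings under identical conditions. Fish supply their own retinal, so withholding it is not a useful control.

3. If escapes are abnormal, exclude light leaks and move to lower expression, however well light inhibits them. Otherwise your "before" measurement describes an impaired fish.

4. Among normal lines, find the lowest light dose that clearly reduces bending. Increase expression only if silencing remains inadequate.

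5. Check duration and reset in separate fish. Keep a line that starts normally, stays suppressed throughout your interval and recovers.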